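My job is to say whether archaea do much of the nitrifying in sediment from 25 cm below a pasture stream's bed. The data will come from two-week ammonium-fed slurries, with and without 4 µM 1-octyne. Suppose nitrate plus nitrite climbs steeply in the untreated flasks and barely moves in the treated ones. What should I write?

Most people would assign the octyne rate to archaea and the rest to bacteria. Is there any reason I shouldn't? That goes wrong in shallow stream slurries, where bacteria keep growing under octyne and substantial nitrate forms, making the archaeal share look too large. But here the treated flasks would make almost nothing beside a vigorous control. Any surviving bacterial activity could only mean that the archaeal share is smaller still. I'll do the normal subtraction and write that archaea contribute little in these slurries.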